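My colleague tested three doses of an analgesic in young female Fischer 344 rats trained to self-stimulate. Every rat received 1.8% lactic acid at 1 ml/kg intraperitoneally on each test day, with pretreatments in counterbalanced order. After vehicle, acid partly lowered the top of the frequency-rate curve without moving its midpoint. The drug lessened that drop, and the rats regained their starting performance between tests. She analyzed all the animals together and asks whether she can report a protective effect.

Rejecting this result because every rat got the same concentration would be a mistake. That objection applies when males and females share a stimulus. Fischer 344 males may need roughly three times the female concentration for a similar loss of maximal rate, so weak acid can make a drug look male-specific. Strong acid at 5.4% may meanwhile cause lasting impairment in females, though evidence on that is slight. Her cohort is entirely female, and each rat serves as its own control. The single concentration and combined analysis are appropriate.

The review can follow the ordinary steps.

1. Confirm from the sigmoid fits that maximal rate, Rmax, and half-maximal frequency, EF50, remained within 15% of their means over five baseline sessions.
2. For every test, subtract post-injection Rmax from pre-injection Rmax, and pre-injection log EF50 from post-injection log EF50. Depression makes these positive. An unchanged midpoint is no objection, since females can lose Rmax alone.
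3. Plot the pretest values against the original baselines to document the recovery she observed.
4. Compare each dose with vehicle in a repeated-measures model, accounting for test order and multiple comparisons.
5. Inspect the usual controls, adding any that are missing. Drug alone reveals nonspecific changes in pressing. Ketoprofen, given subcutaneously at 3 mg/kg half an hour before acid, should chiefly protect Rmax.
6. Report effect sizes and confidence intervals together with strain, age, sex and acid strength.

Laboratories have not obtained uniform results on acid sensitivity, so she should check and show the vehicle-plus-acid curves as evidence that 1.8% suits her animals. She can then report that the drug protected responding in females at this concentration. She has no need for a second concentration to support that claim.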